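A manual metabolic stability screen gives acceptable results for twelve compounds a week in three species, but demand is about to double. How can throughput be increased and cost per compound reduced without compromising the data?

Keep the incubations separate and pool the quenched samples for analysis, three or four compounds per injection. That cuts LC-MS/MS time, usually the bottleneck, without compounds competing for enzymes. Group compounds whose masses differ from each other and from likely metabolites, especially at plus 16 and minus 14, and check that the dilution still lets you quantify 5% remaining. A two-minute gradient saves more time.

At the bench, run all three species together in 96-well plates with a multichannel pipette, using 30 to 50 µL per time point at 1 µM compound and 0.5 mg/mL microsomal protein. Five points, at 0, 5, 15, 30 and 45 minutes, in singlicate are usually enough for ranking. Sample the no-NADPH control only at the start and end, but keep one per compound in each species, since non-metabolic loss of hydrophobic compounds can differ between preparations. Buy microsomes as one large lot, and use a template that fits the curves and flags poor ones for repeat.

If that is insufficient, screen everything in human and the main efficacy species, reserving the third for compounds that progress. A single 30-minute point is cheaper still, but only suits pass or fail decisions. At 24 compounds a week, a full robot is hard to justify.

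Before switching, rerun about twelve previous compounds spanning your clearance range, looking for the same ranking and agreement within twofold. Keep a fast and a slow reference compound in every run to catch drift.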